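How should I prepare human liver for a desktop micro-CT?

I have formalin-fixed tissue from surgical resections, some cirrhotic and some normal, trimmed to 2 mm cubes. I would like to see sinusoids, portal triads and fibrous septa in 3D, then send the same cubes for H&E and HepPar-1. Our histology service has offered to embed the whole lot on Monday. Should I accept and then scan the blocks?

Best answer: Embed just a spare first. Unstained paraffin can show cellular detail, but liver may barely stand out from wax, and labs get differing results. Try a narrow core with a long scan, drift correction and phase retrieval, then check it against its own stained sections.

If sinusoids remain indistinct, acidify the fixed, unstained cubes, wash out salts, dehydrate in ethanol, snap-freeze and lyophilise. Scan dry, so that air supplies the contrast, then rehydrate and embed. Limited evidence suggests both stains survive. Architecture largely holds, but only about 30% of the volume may remain.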